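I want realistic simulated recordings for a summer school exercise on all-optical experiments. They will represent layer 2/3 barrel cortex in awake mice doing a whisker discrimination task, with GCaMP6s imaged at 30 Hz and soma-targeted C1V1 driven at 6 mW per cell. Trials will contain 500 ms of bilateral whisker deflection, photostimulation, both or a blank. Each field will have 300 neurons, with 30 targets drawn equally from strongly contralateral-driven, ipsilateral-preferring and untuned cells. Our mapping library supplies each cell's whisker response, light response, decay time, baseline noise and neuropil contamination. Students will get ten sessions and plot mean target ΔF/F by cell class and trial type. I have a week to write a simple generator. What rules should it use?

The obvious generator adds each cell's whisker and light responses on combined trials. But my library measured those separately, and whisker deflection also recruits strong, widespread inhibition in layer 2/3. With spontaneous firing so low, GCaMP6s barely reports that inhibition, so a cell labelled untuned may really be held below threshold. C1V1 at 6 mW is unlikely to override it. Simple addition therefore risks teaching students that light adds the same activity whatever the circuit is doing. I expect the clearest shortfall in untuned targets, whose combined response could fall below light alone. I am fairly confident of that direction, but the library cannot give me its size.

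The imaging beam also weakly excites C1V1, though that should already be in the library values if the settings match. GCaMP6s can saturate, but that would mostly trim the largest responses without reordering the trial types. The stimulation beam can drive neighbours and contaminate frames, but students will plot only targets, and I can treat the traces as artefact-corrected. None of these needs its own model this week.

I will draw 300 cells per session, keeping each cell's library parameters together, and choose ten targets per class. Whisker and light trials get their mapped amplitudes with trial-to-trial scatter, and blanks get no evoked drive. Combined trials get the whisker response plus a reduced light response, initially scaled by 0.5 for untuned and ipsilateral-preferring cells and 0.8 for contralateral-driven cells, whose excitation should partly offset the inhibition. Those factors will be adjustable and labelled as assumptions. I will then convolve the drive with a kernel using each cell's decay time, normalized to preserve the mapped amplitudes, sample at 30 Hz, and add its neuropil contamination and noise.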